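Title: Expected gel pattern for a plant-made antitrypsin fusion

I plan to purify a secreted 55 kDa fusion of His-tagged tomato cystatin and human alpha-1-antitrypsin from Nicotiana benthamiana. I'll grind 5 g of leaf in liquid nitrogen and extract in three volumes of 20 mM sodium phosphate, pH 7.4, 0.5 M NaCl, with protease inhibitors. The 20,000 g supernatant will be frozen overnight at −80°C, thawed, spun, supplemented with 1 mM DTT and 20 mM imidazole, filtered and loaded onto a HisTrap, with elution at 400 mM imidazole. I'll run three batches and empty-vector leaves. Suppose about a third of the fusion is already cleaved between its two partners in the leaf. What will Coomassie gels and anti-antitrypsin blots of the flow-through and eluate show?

Your extract will contain three relevant species: intact fusion, tagged cystatin of roughly 11 kDa, and untagged antitrypsin of roughly 44 kDa before glycosylation. Grinding releases apoplastic protein along with everything else, and all three should be soluble in your salty buffer. The inhibitors should limit further cleavage, and should be EDTA-free to protect the nickel.

The freeze and thaw could send some fusion into the discarded pellet. To change the pattern, though, it would have to remove most of the fusion or strongly favour one form. Both partners are soluble proteins, and the precipitate should be mainly Rubisco and green debris, so I expect modest losses at most. Blotting a little pellet will account for them.

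At the column, 1 mM DTT and 20 mM imidazole are compatible with binding. Both tagged species will be retained, while released antitrypsin has no tag and no reason to stay associated with cystatin, so it passes through. On the gel, residual Rubisco large subunit runs near 55 kDa and could be mistaken for fusion. That matters in the flow-through, but little should survive washing, and your empty-vector lanes will reveal it.

Expect the eluate on Coomassie to show a main fusion band at about 55 kDa, or somewhat higher with glycans, plus a faint cystatin band near 11 kDa and a few host proteins. With one cystatin per two intact fusions, the small band has only about a tenth of the main band's mass, so use a gradient gel to retain it. The eluate blot will show the fusion but not free cystatin. The flow-through will look much like the empty-vector control on Coomassie, while its blot will show released antitrypsin about 11 kDa below the fusion, with little intact protein. The eluate alone will therefore understate cleavage, which you should estimate from a blot of the starting extract.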